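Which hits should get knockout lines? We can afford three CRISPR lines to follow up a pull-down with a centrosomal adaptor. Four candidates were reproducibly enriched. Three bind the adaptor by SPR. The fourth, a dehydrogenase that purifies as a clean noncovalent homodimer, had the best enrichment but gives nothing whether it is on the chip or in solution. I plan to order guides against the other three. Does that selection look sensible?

Hold the order, because the dehydrogenase is still a contender. Your adaptor may have caught free subunits in lysate by the face they use to pair up. Purified dimer hides that face whichever protein is on the chip.

Amine-couple the enzyme with light activation at low density, so most dimers attach through one subunit, and note the immobilized response. Inject 10 mM glycine for 30–60 seconds, beginning at pH 3 and moving toward pH 2 only as needed. Back in running buffer, look for a plateau at half the original level, which indicates that the untethered subunits have left. Now repeat the adaptor series from about 0.05 to 25 µM.

If binding rises with concentration, check that unrelated analytes ignore this surface and that the adaptor ignores an unrelated acid-treated protein. Passing both puts the enzyme back on your shortlist. A halved surface that stays negative supports your current selection, while one that never halves settles nothing. There is little evidence on how common this is, and binding alone won't establish a role in cells.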